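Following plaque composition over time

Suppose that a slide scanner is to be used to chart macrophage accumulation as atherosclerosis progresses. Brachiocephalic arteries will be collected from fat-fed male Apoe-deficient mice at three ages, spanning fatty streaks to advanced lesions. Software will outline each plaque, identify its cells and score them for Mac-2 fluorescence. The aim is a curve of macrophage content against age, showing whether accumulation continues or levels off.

This design needs a CD68 channel. Mac-2, or galectin-3, is undetectable in many plaque cells that carry the macrophage marker CD68, and the missed share grows as lesions advance. At the oldest age, expect Mac-2 to miss most CD68-positive cells. The gap is smaller in early lesions, but cannot be assumed negligible. A Mac-2 curve could therefore flatten or fall while CD68-positive cells are still accumulating, however accurately the scanner counts.

Build the measurement as follows.

1. Stain CD68 and Mac-2 together on each section, add a nuclear stain, and prepare matched IgG controls to judge background.
2. Scan three to five sections per mouse, and count cells throughout each plaque cross section.
3. Classify each cell as positive for CD68 alone, Mac-2 alone, both or neither.
4. For each mouse, record CD68 content. Then divide the double-positive count by the full CD68-positive count to obtain the Mac-2-positive fraction.
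5. Plot these two quantities separately, and compare both across ages.
6. Stain for smooth muscle actin and look for overlap with CD68.

The last step matters because smooth muscle cells can acquire CD68, so even the broader marker is no guaranteed macrophage total. Staining of advanced plaques gives no sign of that origin, but such cells can lose actin, and only lineage tracing would establish where they came from. The Mac-2-negative cells might instead be macrophages that have lost galectin-3. The question remains open.

Mac-2 could stand in for CD68 only if your sections showed a high, similar positive fraction at every age, with few Mac-2-positive cells lacking CD68. A series that includes advanced mouse plaques is unlikely to qualify. Scan both channels, and label each curve with the marker it measures.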